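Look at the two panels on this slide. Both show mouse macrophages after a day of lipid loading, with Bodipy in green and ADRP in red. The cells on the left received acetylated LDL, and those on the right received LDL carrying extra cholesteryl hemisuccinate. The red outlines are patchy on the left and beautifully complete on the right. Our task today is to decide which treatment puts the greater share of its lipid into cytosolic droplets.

The hemisuccinate is what would catch a lysosome specialist's eye. With that cargo, lipid can remain in endolysosomes and still acquire ADRP outlines more complete than those of real droplets. If you vote for the prettier rings, you may get the answer backwards.

So ask what membrane encloses those very deposits. Repeat the loading in serum, include native LDL as a baseline, watch viability, and add LAMP-2 as a third color. In a single optical slice, run a line through each deposit. If you see a LAMP-2 peak, then Bodipy, then another LAMP-2 peak, you have an endolysosome, whatever ADRP does. Set your cutoff so that the acetylated LDL droplets score negative.

Now sum the volume that has ADRP and no LAMP-2 ring, and divide by the cell's total Bodipy volume. That is your droplet share. Report double-positive and unresolved objects separately.

This behavior comes from one cell line at high doses, and other labs have had mixed results. Check your own cells, ideally also by electron microscopy, looking for an enclosing bilayer.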